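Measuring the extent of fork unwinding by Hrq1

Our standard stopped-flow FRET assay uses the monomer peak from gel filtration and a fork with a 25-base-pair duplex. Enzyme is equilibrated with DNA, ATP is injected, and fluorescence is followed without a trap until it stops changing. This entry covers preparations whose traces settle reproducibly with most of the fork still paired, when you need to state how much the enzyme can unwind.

Here the enzyme meets DNA before ATP, an order that can cost about half the amplitude even with monomeric Hrq1.

1. Incubate enzyme with ATP and magnesium for five minutes at 37 °C, then start with fork. This can reveal activity that the standard assay misses.
2. Repeat the standard order with equal incubation time and final concentrations, so that only the order differs.
3. Report both plateaus with their orders, because each is a yield under those conditions.
4. Consider reannealing or weak enzyme only afterward, since a reproducible plateau establishes neither.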